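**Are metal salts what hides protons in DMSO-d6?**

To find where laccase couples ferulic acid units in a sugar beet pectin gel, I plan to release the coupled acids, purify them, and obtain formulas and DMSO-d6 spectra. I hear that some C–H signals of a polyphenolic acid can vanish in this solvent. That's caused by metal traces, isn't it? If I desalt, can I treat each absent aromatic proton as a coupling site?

**Best answer**

No. Salvianolic acid O does lose an aromatic and an oxymethine signal, and D2O restores both as broad singlets. Broadening seems the best explanation, but metals are just a suspect, as is exchange between conformations or hydrogen-bonded states, so desalting guarantees nothing. Should your acids also hide protons, you could map a nonexistent cross-link.

Check each C–H total against its formula after deducting OH and COOH. Wherever it is short, add a few microlitres of D2O to that tube, reacquire and recount, including broad signals. Map coupling sites only from products whose hydrogens balance.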